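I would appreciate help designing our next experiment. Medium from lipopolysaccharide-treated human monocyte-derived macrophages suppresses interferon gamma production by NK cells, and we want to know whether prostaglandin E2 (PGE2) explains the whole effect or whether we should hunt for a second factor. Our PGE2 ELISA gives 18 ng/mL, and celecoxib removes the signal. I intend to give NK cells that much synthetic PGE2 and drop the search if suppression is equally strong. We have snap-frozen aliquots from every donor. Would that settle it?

It would be informative only if the dose is right, so first measure PGE2 by liquid chromatography with tandem mass spectrometry (LC-MS/MS), using an isotope-labeled standard. ELISAs can read high in activated macrophage medium, probably because the antibody also binds other cyclooxygenase products. Celecoxib suppresses those too, so it cannot establish specificity. An excessive dose could mimic the full suppression and make you abandon a real second factor.

A lipidomics facility can follow this plan.

1. Use your frozen, cell-free aliquots, reserving a partner of each for ELISA. Include medium blanks and known PGE2 spikes.
2. Add a known 2–3 ng of deuterated PGE2-d4 to each 1 mL before extraction, so that losses are corrected.
3. Extract with acidified isopropanol and hexane, again with hexane, and lastly with chloroform and methanol. Dry the pooled organic layers and dissolve them in 100 µL methanol.
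4. Run a C18 separation in negative mode, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. PGD2 gives the same transition as PGE2, so it is essential to show that authentic standards separate.
5. Keep peaks with signal-to-noise of at least five and at least seven points across them.
6. Read nanograms from a concurrent standard curve of PGE2/PGE2-d4 area ratios. Divide by the starting volume in mL and multiply by 2.84 for nM.

Give the NK cells that concentration, allowing for any dilution of your conditioned medium. Equal suppression would suggest that PGE2 is sufficient, while weaker suppression would justify the search.

Experience with this bias differs among laboratories, so calculate ELISA divided by LC-MS/MS for your pairs. Values near one support your kit for these cells and this stimulus only. Without instrument access, call 18 ng/mL immunoreactive prostaglandins, titrate downward threefold over a hundredfold range, and leave the question of a matched dose open.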